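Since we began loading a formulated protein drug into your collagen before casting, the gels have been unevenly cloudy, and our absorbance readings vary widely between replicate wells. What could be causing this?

Most likely, the formulation is disturbing fibril assembly, causing uneven light scattering. Cast collagen alone, with vehicle and with drug, plus drug in neutral buffer, and follow absorbance at 400 nm at 37 °C.

1. If vehicle gels are patchy too, suspect pH shifts or excipients. Check for pH 7.2 to 7.4 after all additions, and exchange the drug into PBS if needed.
2. If only drug gels are patchy, suspect poor mixing or collagen binding. Mix thoroughly into cold, already neutralized collagen, or lower the dose.
3. If the drug clouds without collagen, it is aggregating. Try a fresh, more dilute aliquot.

Failing that, soak the drug into preformed gels. Where possible, read supernatants in a fresh plate to avoid gel scatter.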